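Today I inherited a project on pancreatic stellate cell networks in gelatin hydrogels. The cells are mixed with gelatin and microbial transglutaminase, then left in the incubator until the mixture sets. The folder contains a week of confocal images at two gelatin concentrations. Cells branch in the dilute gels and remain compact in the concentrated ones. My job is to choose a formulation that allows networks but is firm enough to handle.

Most people would start with a gelatin concentration series, reasoning that a dense matrix restricts spreading. Is there any reason for me to do otherwise?

I would hesitate if these were GelMA constructs cured with LAP and violet light. That reaction can kill stellate cells, apparently through radicals, and leave round bodies that look merely confined. A two-hour N-acetylcysteine preload is useful in that setting. Here, though, transglutaminase joins glutamine and lysine side chains enzymatically. There is no radical-generating step to protect against, so I will harvest straight from normal culture and run the series.

I will include both existing concentrations and two between them, holding cell density, gel volume and the enzyme-to-gelatin ratio constant. For each, I will measure stiffness and see whether the gel survives transfer with a spatula. After seven days, I will score process length and connections, with our usual viability stain alongside. Confinement is a sensible working explanation, and I will choose the firmest formulation that still lets the cells join up.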